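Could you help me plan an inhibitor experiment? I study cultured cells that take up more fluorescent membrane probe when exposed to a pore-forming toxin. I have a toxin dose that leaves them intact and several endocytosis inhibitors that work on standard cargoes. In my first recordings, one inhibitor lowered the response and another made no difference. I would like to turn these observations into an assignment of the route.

Start by finding out whether the ineffective inhibitor harms cells when toxin is present. Two individually tolerated treatments can cause injury together, and a real block may then go unseen. How widely this happens is unknown, so test it directly.

1. Set up vehicle, inhibitor, toxin and combined groups at your current toxin dose and several much lower ones.

2. During the uptake period, determine the percentage of cells admitting propidium iodide in each group.

3. Interpret only doses with measurable stimulation, under roughly 5% positive cells and no added injury from the inhibitor. Switch inhibitors if there are none.

4. Calculate R(t) = [F(t)/F(0)] with toxin ÷ [F(t)/F(0)] without toxin, where F is fluorescence and drug treatment is matched. Compare curve areas within each run.

5. Confirm drug activity, and apply the same checks to your other inhibitor and to unrelated perturbations.

If a block disappears just where injury rises, those doses cannot identify the route. Claim independence only after several validated perturbations fail across doses in undamaged cells.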